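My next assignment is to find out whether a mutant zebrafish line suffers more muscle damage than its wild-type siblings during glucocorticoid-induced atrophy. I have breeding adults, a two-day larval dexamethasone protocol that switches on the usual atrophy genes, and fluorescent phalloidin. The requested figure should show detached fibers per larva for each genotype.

A fiber presumably needs both weakness and a hard pull to detach. The drug supplies the weakness, but idle larvae supply little pull, so fixing them straight from the dish could give me zeros everywhere and conceal a real difference.

I will therefore end treatment with an hour of free swimming in medium verified to be at 39 °C. Anesthetic comes afterward, followed at once by fixative. The warmth belongs at the end, because warming before the drug can protect fibers.

Each genotype needs drug and vehicle, both heated and unheated, with 20 or more larvae per group over three independent runs. Scoring blind, I will classify fish as having 0, 1–6, or at least 7 detachments and compare the distributions by chi-square or exact test.

The recipe is provisional, so I will adjust it until dosed wild types are mildly affected and undosed ones barely at all. Mutants that tear with heat alone are fragile regardless of the drug, while mutants that swim less may look deceptively healthy. My figure legend will specify detachment under heat challenge.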